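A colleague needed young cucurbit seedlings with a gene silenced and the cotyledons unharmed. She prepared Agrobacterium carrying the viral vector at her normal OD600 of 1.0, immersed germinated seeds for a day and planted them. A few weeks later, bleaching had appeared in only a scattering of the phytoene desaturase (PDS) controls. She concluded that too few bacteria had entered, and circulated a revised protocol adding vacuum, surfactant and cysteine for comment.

Keeping the leaf-infiltration density and forcing more bacteria inside is the usual response, but it assumes that silencing keeps rising with dose. For seeds immersed over many hours, the response often has a hump, and 1.0 can lie far down the other side. In a sensitive host, that can forfeit something like three quarters of the attainable silenced plants. Why this happens is uncertain, although seedling stress and defence reactions are plausible. Her first change should be to dilute the inoculum.

She can raise the bacteria as before, with antibiotics for around 24 hours at 28°C. The resuspension buffer should contain 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone. To reach OD600 0.4, she should divide 0.4 by the stock's reading and use that fraction of stock in the final mixture. A stock at 3.2, for example, makes up one eighth of the volume.

The germinated seeds should then have a simple one-day immersion and go into soil. All three proposed additions should be shelved, along with any wounding, because an unassisted soak can silence most seedlings once the concentration suits them.

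Since 0.4 has not been established as the optimum across cucurbits, her repeat should also cover 0.2, 0.6, 0.8 and 1.0, with several batches at each level and identical timing. Each level needs an empty-vector counterpart. Without one, even the pale plants from her first attempt could be showing the effects of heavy inoculation.

True leaves can be scored after roughly two weeks in melon or three in bottle gourd. She should tally survival too, and judge each concentration by how many usable silenced seedlings it returns for the seeds put in. RT-qPCR on the tissue of interest, at the age the plants will be used, must then establish the strength of knockdown. If she later switches host or does introduce vacuum, she should repeat the density series.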